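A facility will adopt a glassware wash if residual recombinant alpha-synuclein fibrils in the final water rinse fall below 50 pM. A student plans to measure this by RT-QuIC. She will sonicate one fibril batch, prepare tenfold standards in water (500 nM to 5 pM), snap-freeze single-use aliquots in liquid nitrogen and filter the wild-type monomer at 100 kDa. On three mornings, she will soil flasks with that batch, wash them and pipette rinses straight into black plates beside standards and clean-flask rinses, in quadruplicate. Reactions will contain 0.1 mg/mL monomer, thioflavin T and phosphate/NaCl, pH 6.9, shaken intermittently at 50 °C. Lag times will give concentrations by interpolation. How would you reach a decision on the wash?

Lag time reflects how many growth-competent fibril ends reach a well and how well they grow there. It only gives a concentration if standards and rinses seed equally well per unit of protein, so I want to know where their histories differ.

Using one batch removes preparation differences, but the standards are then diluted in water and frozen, while the rinses go in fresh. Alpha-synuclein fibrils can fragment, clump or dissociate with freezing and thawing, and at picomolar levels tube walls can take a large share. Single-use aliquots still undergo one such cycle. Weakened standards would inflate the rinse estimates and could reject a good wash, whereas extra fragmentation could flatter a poor one. All three mornings would share that bias.

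Next I ask whether a rinse could stay dark despite containing seeds. Traces of cleaning agent could alter elongation or thioflavin T fluorescence. Clean-flask rinses cannot reliably reveal inhibition, because an inhibited well and a seed-free well can both stay flat. The final rinse may be nearly pure water, but nothing here shows that it behaves that way.

Spontaneous aggregation at 50 °C worries me less. Filtering the monomer removes preformed seeds, and the clean-flask rinses will show whether background conversion overlaps the 50 pM response. Fibrils could also remain stuck to the glass, though that falls outside the facility's stated rinse criterion.

I would make two changes: dilute the standards freshly each morning from the same unfrozen, sonicated stock used for soiling, and spike 50 pM fibrils into rinses from unsoiled flasks given the full wash. I would adopt the wash if those spikes match the fresh 50 pM standard, separate clearly from blanks, and consistently convert earlier than the test rinses. I am fairly sure the original calibration risks a wrong decision, though unsure of the direction or size of the error.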